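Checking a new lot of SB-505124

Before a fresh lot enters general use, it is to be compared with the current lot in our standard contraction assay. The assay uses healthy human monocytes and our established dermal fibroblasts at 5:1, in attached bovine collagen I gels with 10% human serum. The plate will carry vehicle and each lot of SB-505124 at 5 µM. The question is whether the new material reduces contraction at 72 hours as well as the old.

Use the ordinary single addition at setup. Starting doses can mislead in this model when the drug is tofacitinib, which at 1 µM strongly inhibits contraction if added at 24 hours but not if added at the start. That is why we try both times before excluding a pathway. This plate contains only SB-505124, for which immediate addition is already known to work, so it needs no delayed arm.

1. Write down how closely the lots must agree, using the assay's normal variation. Fixing the limit beforehand keeps the result from influencing it.
2. Prepare both stocks at the same concentration in DMSO. Every well can then receive the same amount of solvent.
3. Cast replicate gels for all three conditions from one cell and collagen mixture. This prevents differences between donors or preparations from looking like differences between lots.
4. As soon as the gels set, add medium with vehicle or inhibitor to a final 5 µM, counting the gel in the total volume. Do not leave this until the next day, because SB-505124 added at 24 hours does not reduce contraction.
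5. Incubate without loosening the gels. Releasing them changes the mechanics of the assay.
6. Measure contraction at 72 hours, in the same way for every well. The vehicle gels should contract and the current lot should reduce that contraction. If either control fails, repeat the run, since it cannot tell you about the new lot.
7. Check viability in each condition. A toxic impurity could also stop the cells from pulling.

Accept the new lot if, added at setup, it matches the current lot within your limit and leaves the cells viable.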